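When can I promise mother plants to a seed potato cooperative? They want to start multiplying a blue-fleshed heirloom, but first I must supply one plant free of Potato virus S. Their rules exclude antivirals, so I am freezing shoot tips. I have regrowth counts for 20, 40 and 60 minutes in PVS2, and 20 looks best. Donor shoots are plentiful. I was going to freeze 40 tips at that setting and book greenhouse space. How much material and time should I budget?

Budget for a few hundred tips and at least six months after the main freeze, plus time for a pilot and multiplication. Above all, change the exposure, or you will probably have only infected plants on delivery day.

You need a PVS2 treatment so long that just 3–5% of frozen tips regrow. Your best setting probably preserves infected cells along with the meristem. Virus S also tends to persist after very short exposure, moderate overexposure, or a long soak without freezing.

1. Preculture 1 mm apical tips on 0.3 M sucrose for 24 hours, followed by 0.7 M for 16 hours.
2. Give pilot groups 120, 135 or 150 minutes in PVS2 at 22°C.
3. Freeze them on foil in liquid nitrogen for one hour. Thaw in 1.2 M sucrose prewarmed to 40°C, and leave them there for 20 minutes at room temperature.
4. Keep them overnight on 0.6 M sucrose, then move them to recovery medium, with the first week in darkness.
5. Pick the time at which a few percent form organized shoots. Tips that merely stay alive do not count.
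6. Run the main batch at that time. For a 95% chance of at least one clean plant, use ln(0.05)/ln(1−y) tips, where y is the regrowth fraction times the clean fraction. A planning guess of one clean plant per 60 tips gives about 180. I would cut 300, since that guess is rough.
7. Check each regenerant by RT-qPCR after three months. Recheck the negatives after three more months in the greenhouse, and multiply only those that pass twice.

Tell the cooperative that the date is provisional. Support for this approach is thin, and both the exposure and the regrowth target may need adjusting for your heirloom. Commit to delivery once you have the second negative result.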